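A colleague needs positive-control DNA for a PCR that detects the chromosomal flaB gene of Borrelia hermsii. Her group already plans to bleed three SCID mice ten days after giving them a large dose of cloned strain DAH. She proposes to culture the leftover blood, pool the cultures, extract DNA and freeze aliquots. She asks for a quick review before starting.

The plan is sound. The one thing that gives a reviewer pause about late SCID harvests is serotype purity. These bacteria swap the gene at their vmp expression site even in hosts that make no antibody, and cultures like hers usually carry a switched population along with the starting one. Someone preparing a serotype-specific antigen would have to type the inoculum and the early and late samples before combining anything.

Her target is flaB, though, and it lies on the chromosome. The gene conversion takes place at an expression site on a plasmid and leaves flaB untouched. Founder and variant cells therefore provide the same template, and their proportions have no bearing on whether the control works. Neither serotyping nor an earlier bleed would improve it.

The ordinary checks are enough. She should measure the DNA concentration, confirm a product of the expected size, and include an extraction blank and a no-template reaction. She can then label the aliquots as DAH genomic DNA. I recommend pooling and extracting as written.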